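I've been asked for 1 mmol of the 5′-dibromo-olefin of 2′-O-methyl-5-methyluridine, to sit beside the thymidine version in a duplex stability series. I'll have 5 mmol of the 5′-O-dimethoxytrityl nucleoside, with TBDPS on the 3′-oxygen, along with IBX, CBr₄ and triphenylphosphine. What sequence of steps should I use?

Losing the silyl group during detritylation is the standard worry, but TBDPS tolerates that brief acid treatment.

Less comfortable is choosing a precedent by the part that looks the same. When a molecule can trap its own intermediate, what matters may be the scaffold that positions the trap, more than the trap's identity. My base is thymine, but my sugar is that of 2′-O-methyluridine. That compound, like 2′-fluorouridine, gives mostly a polar dead end on oxidation and olefination, perhaps because its pucker presents the aldehyde to the base. The extra methyl might change things, but copying thymidine could cost me the lot.

N3-benzoylation lifts those uridines to 50–55% over the two steps, so I'll pilot it on 0.2 mmol. With the trityl still in place, I'll use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine, checking that the NH disappears. Then I'll detritylate, oxidise and olefinate, next to an unbenzoylated sample that should reveal whether protection is needed. If the uridines' overall 35% carries over, about 3 mmol will supply the order.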